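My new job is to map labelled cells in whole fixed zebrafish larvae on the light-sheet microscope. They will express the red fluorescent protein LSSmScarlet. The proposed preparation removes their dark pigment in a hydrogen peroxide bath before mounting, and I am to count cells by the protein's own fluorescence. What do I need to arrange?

First I will image two spare larvae, bleach one, hold the other in buffer equally long, wash, and reimage the same visible cells at identical settings. I will compare counts and after-to-before ratios of background-subtracted intensity.

Purified LSSmScarlet in buffer goes dark after just 15 minutes in 0.3% peroxide. I cannot assume larvae follow suit, but if they do, my map would lose real cells.

If both hold up equally, I will confirm through the full preparation and keep the bath. Otherwise, I will first try imaging without bleaching.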